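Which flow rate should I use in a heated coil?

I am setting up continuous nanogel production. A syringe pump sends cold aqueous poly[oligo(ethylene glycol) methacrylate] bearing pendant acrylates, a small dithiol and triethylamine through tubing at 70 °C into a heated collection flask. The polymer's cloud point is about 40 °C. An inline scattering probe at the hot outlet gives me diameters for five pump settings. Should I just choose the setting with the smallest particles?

Your probe cannot distinguish a network from chains held together only by heat. With an aqueous feed, even the smallest particles may fall apart at room temperature. The likely reason, although it has not been measured, is that the dithiol and catalyst remain mostly in the water as the polymer collapses. Do not count on injecting extra dithiol downstream either.

Change the feed so that all three components precipitate together:

1. Prepare roughly 0.5 mg/mL polymer in tetrahydrofuran (THF), with one thiol group per NMR-measured acrylate and a catalytic amount of triethylamine. Make small, fresh portions, since the reaction can begin in the syringe.
2. Bypass the coil, because THF boils at 66 °C. Use solvent-compatible tubing to drip the feed into a vented flask in a hood.
3. Have 3 mL of deionized water per mL of feed stirring hard at 70 °C, and continue heating for two hours afterward.

Treat this as a starting recipe for your rig. Cool a sample from each setting to 20 °C and reheat it. Compare diameters only among samples that swell reversibly and keep scattering well above background.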